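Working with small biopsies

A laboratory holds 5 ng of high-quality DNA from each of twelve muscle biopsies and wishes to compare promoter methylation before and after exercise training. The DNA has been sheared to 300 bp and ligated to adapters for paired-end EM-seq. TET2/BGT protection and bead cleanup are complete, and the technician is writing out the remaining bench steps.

Denature as the kit directs: add 4 µL formamide to 16 µL DNA, heat at 85 °C for 10 minutes, and chill. Then deaminate and amplify normally.

These conditions become costly when scarce DNA must remain continuous over several kilobases, probably because a single heat-induced break prevents amplification. Such libraries yield more with about 67% formamide at 80 °C. Here the inserts are only 300 bp, so each presents a small target for breakage. The modification has no demonstrated advantage for short reads, and the ordinary 20% formamide is appropriate.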